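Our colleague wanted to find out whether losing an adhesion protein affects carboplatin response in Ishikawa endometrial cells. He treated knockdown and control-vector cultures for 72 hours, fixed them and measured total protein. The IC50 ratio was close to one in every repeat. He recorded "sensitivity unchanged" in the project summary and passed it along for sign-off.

Review: The measurements look sound, but they support only "no difference detected after 72 hours." With carboplatin, an early ratio near one can give way to a ratio around ten two days later. The likely reason is that a protein stain cannot distinguish survivors from damaged cells that have yet to die. More repeats at the same time point would not resolve this.

Before sign-off, he should run 120-hour and 72-hour treatments together in three or more independent experiments. He will need extra low concentrations, a plate fixed at dosing, and cultures sparse enough to grow until the end. Each curve should be scaled to that line's untreated wells from the same day. He should then report the knockdown-to-control IC50 ratio for each duration, with confidence intervals calculated on the log scale.

Any late difference needs a growth-rate check and a second endpoint, such as PARP cleavage. Masking has little documentation and may not occur in these cells. If both durations agree, he can report no detectable effect through 120 hours.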